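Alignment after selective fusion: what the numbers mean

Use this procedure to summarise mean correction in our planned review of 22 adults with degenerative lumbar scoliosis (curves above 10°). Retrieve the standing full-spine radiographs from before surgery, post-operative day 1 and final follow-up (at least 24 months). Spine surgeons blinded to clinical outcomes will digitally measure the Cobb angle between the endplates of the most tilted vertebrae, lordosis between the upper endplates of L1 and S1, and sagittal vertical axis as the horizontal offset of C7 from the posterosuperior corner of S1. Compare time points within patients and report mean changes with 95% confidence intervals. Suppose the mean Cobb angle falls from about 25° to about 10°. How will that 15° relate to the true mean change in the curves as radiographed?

Endplates are chosen by eye, so a single Cobb reading carries roughly 3–5° of error, and one patient's change roughly 4–7°. Averaging over 22 patients reduces this to about 1–1.5°, and that scatter is already included in the confidence interval. A reader's habit of measuring high or low largely cancels when the same patient's films are compared. To distort the result materially, readers would have to err consistently by many degrees at one time point relative to another, which ordinary landmark variation does not do. The 15° is therefore a sound estimate of the true mean radiographic correction, with reading error unlikely to move it by more than 2–3°.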